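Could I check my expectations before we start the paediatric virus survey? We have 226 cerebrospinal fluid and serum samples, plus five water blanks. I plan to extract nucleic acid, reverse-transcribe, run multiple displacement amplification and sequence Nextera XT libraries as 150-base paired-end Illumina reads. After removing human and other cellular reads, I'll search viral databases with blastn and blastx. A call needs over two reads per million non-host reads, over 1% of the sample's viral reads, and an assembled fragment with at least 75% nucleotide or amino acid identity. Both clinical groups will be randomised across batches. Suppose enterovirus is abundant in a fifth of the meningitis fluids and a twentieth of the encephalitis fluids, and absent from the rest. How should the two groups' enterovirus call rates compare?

My first question is whether the pipeline could invent enterovirus. Sequencing errors and amplification chimeras alter existing sequence, but they are very unlikely to build a convincing enterovirus fragment from unrelated material. The 75% identity threshold could admit short, spurious matches, so I'd check calls against a full database, but I wouldn't expect enough to rival abundant infections.

Next, I wonder whether the groups differ in background. Meningitis fluids may contain more host material, and displacement amplification favours circular DNA such as anelloviruses. That could hide a weak infection, but competing viruses would need to outnumber enterovirus reads about a hundredfold to defeat the 1% rule. For abundant virus in spinal fluid, that should be uncommon.

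Finally, I wouldn't assume randomisation cancels carryover or index misassignment, because false positives added equally to both groups shrink their ratio. Falsely calling 2% of negatives would give roughly 22% versus 7%, while halving the ratio would take about 10%. Requiring assembly makes that much less likely, though I'd inspect the blanks and any weak calls matching a strong positive from the same run.

I therefore expect enterovirus calls in about 20% of meningitis fluids and 5% of encephalitis fluids, roughly a fourfold difference.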